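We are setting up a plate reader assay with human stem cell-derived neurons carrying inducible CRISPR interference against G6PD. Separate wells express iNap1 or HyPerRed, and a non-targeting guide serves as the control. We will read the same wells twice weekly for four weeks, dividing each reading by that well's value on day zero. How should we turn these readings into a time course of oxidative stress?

Add spare wells for every reading date so that you can test whether the sensors still function. Sustained disruption of redox metabolism can make these proteins go dark, more than time alone does. Dividing by day zero corrects starting expression, but it would turn later sensor loss into an apparent fall in peroxide. The evidence is qualitative and comes from flies, so establish whether it happens in your cultures.

First, pilot both guides across all four weeks, including a reading around day five. Use sensorless neurons as blanks and coexpress an insensitive reference fluorophore where channels permit. Inspect wells under a microscope, because a plate reader cannot distinguish missing cells from dark ones.

Second, plot the sensors together. Oxidation should push HyPerRed up and the 405 nm-excited iNap1 signal down. A shared decline is a warning.

Third, and most importantly, permeabilize spare wells for each guide on each date. Give iNap1 wells 100 µM cumene hydroperoxide and then 40 µM NADPH. Give HyPerRed wells 600 µM peroxide and then 10 mM pyruvate. Optimize these doses, which come from larval tissue. Your time course should contain only dates when both groups exceed background and respond. List dark wells as unmeasurable, with totals per guide, and calculate no ratios from them.

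Fourth, use the challenge extremes to calculate (Rbaseline − Rmin)/(Rmax − Rmin) from sensor-to-reference ratios. Because iNap1 binds NADPH tightly, with a Kd of about 2 µM, a result near one suggests saturation that could mask depletion. Run a separate pH control.

Fifth, fix parallel cultures in the later weeks and stain for 4-hydroxynonenal. Normalize to N-cadherin in defined regions, after confirming that it is stable. Plot this separately as oxidative damage.

Finally, if the neurons degenerate, test whether ascorbate and α-tocopherol protect them, at doses titrated for culture.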